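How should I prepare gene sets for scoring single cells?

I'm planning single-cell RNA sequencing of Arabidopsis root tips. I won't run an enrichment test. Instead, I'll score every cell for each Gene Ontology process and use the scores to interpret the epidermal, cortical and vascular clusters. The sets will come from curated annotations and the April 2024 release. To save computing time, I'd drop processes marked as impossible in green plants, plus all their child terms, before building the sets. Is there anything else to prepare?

Your epidermal clusters are what catch my eye. In that release, epidermis development is marked as never occurring in green plants, and beneath it sits epidermal cell fate specification, a term curated for Arabidopsis root genes. Your filter deletes that gene set. Scoring cells instead of testing enrichment doesn't protect you, because the set is gone before either calculation starts.

Here is what I would do.

1. Export every term the filter would remove, including all descendants. Make one list that follows "regulates" links and one that doesn't. The choice matters: following them removes regulation of vasculature development, which is curated for a rice gene.
2. Intersect each list with manually curated green plant annotations. Keep the gene identifiers and references, and mark the Arabidopsis rows.
3. If a few terms turn up, read the references. Where a plant term describes the finding, move the annotation there. Where the existing term is biologically sound, keep it as an exception. Where the evidence doesn't support the annotation, drop it. Then remove everything else on the list.
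4. If many valid annotations turn up, define what to keep instead. Take every term curated in green plants, add the terms restricted to plants, and include all their ancestors. This retains about a quarter of the ontology.
5. If you take that second route, look through the result. It contains animal ancestors such as circulatory system development, which would make confusing labels for root cells, and it lacks valid plant terms that have no annotations. I'd try hiding the former in plots and adding any of the latter you need, though neither is a tested remedy.

Build the gene sets from the reviewed annotations, confirm that the root epidermal genes you meant to keep are in them, and then score your cells.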